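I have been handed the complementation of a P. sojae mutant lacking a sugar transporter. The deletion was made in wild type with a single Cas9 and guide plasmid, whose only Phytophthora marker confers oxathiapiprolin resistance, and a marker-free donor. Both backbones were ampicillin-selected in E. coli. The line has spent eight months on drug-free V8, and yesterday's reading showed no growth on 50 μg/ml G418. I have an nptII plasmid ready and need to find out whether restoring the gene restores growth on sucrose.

Does a second transformation need special preparation here? It would if the first had introduced nptII. That gene can linger after resistance fades, and a partly silent copy lets many untransformed colonies survive G418. I would then need to establish complete loss of transcript and resistance before trusting the selection.

This line, however, was selected with oxathiapiprolin and never received nptII. Its G418 sensitivity is simply that of its parent. Extra subculturing and an nptII RT-PCR would tell me nothing, so I will proceed normally.

1. I will build the complementing donor with synonymous changes at the original guide sites. Cas9 and the guide may persist, whichever marker came with them.
2. I will prepare protoplasts and introduce the donor, the editing components for the deleted locus and the nptII plasmid. After regeneration, I will select on 50 μg/ml G418.
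3. As in any transformation, one aliquot will get no plasmid. Plating it with and without drug will show whether the G418 works and the protoplasts are viable.
4. Provided those controls behave, I will pick resistant colonies and purify them through single zoospores. I will check both junctions and sequence the restored gene, because only some colonies will have the intended replacement.
5. I will compare transporter transcript with wild type at the stage when it is normally expressed. A correct insertion can still be silent.
6. The first batch will tell me how much more to screen. I will divide the number of lines I want by the product of the fraction correctly edited and the fraction of those expressing.

Then I can grow the expressing lines on sucrose beside the mutant and wild type. Donor construction starts today.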